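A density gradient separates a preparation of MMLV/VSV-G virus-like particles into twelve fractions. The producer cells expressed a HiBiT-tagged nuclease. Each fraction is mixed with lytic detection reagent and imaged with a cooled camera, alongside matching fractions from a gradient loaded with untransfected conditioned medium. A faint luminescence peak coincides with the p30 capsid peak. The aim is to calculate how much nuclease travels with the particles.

After subtraction of its matching buffer, a fraction's brightness is T = S + b × Pt. Here S comes from the tag, Pt is capsid input, and b is the light per unit of capsid that these particles can yield without a tag. Thus T can peak with capsid even when S is zero. The medium gradient has no capsid and cannot reveal b.

An equivalent fraction of untagged particles gives U = b × Pu, where Pu is its capsid input. Eliminating b leaves S = T − U × (Pt/Pu).

Accordingly, carry about three independent preparations with untagged nuclease through identical production, concentration and fractionation. Assay each fraction for p30. Image tagged and untagged fractions together with buffer and standards, neat and diluted tenfold and a hundredfold, keeping only linear, unsaturated values.

Calculate S from the mean scaled control. Convert it to nuclease only where it exceeds three standard deviations of the scaled controls, and label other fractions undetected above particle background. A faint peak could be entirely background, so verify marginal positives by immunoblot.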